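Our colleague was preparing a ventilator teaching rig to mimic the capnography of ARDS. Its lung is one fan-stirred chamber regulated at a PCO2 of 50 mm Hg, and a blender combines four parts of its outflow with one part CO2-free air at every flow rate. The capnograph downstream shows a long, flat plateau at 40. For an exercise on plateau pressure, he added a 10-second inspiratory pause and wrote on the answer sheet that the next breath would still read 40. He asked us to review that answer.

Start by establishing whether a pause can change either the source gas or its dilution. Here it can change neither, because the chamber is regulated and the blender ratio is constant. His answer of 40 mm Hg is right.

The same reasoning would fail in a passively ventilated patient with non-severe ARDS. There, a 10-second inspiratory hold followed by a 4-second expiration closes the average arterial-to-end-tidal gap and overshoots by 1–2 mm Hg. The likely reasons are that alveolar gas mixes and moves towards venous PCO2, collapsed regions reopen, slow regions empty and the analyser has longer to respond. This rig has no venous blood and no collapsed or slow regions, and its flat plateau shows that the analyser has already settled.

He can therefore finish the exercise with the ordinary dilution calculation.

1. Zero the capnograph and check it against calibration gas, following the manufacturer's instructions.
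2. Let the chamber settle at its set point of 50 mm Hg.
3. Calculate the share of the sampled gas that comes from the chamber, which is 4/(4 + 1), or 0.8.
4. Multiply the chamber PCO2 by that share, which gives 50 × 0.8 = 40 mm Hg.
5. Use the same prediction for the breath after the pause, since both inputs are unchanged.
6. Run the exercise once before class, reading the end of the first exhalation, and confirm that it matches within the analyser's stated accuracy.

If the reading does shift, he should look for a leak, a drifting regulator or a faulty blender. The answer sheet needs no correction for the pause, because this apparatus really does dilute each breath by a fixed amount.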